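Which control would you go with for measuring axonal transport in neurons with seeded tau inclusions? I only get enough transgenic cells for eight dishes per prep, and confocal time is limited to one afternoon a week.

I'd seed five dishes and give three PBS as your main control. Inclusion-negative neighbours share the fibril exposure and imaging conditions and cost no extra cells, but in P301S cultures they can carry early pathology that detergent extraction hides. This isn't established everywhere, so check their transport against PBS.

Use gridded glass-bottom dishes and sparse labelling so you can trace each axon to its soma. Record about six axons per dish for two minutes each, at 1 to 2 frames per second and 37°C, with the PBS dishes interleaved. Then fix without extraction, stain for AT8 and relocate the cells. Score neighbours with somatic or axonal signal above PBS levels separately. If AT8 doesn't distinguish seeded dishes, score inclusions with MC1. Repeat over three or four preps.

If inclusions are rare, use a fluorescent tau reporter to pick positives live. If nearly every cell is positive, switch to four seeded and four PBS dishes.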